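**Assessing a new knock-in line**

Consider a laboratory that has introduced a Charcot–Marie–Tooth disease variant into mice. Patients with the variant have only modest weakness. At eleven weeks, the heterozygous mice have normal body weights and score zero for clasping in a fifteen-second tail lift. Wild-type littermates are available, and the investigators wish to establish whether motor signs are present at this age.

The observation must last long enough for a weak phenotype to emerge. Mildly neuropathic mice may maintain an open posture for one or two minutes and then lose it by degrees, whereas wild types usually maintain it for six. A brief lift misses this change, and categorical scores can overlook partial closure.

1. Under an approved protocol, film each mouse hanging from a fixed support for six consecutive minutes, with its abdomen toward the camera. Stop if it becomes distressed.
2. On coded videos, measure hindlimb angle at 1–2 and 4–5 minutes. One workable, unvalidated convention joins the tail base to each heel every ten seconds, omitting frames with twisting or climbing.
3. Average each window within each animal, and compare genotypes with the late angle as the primary outcome.
4. Subtract the early angle from the late angle. Negative values indicate progressive closure.

Because the windows derive from one model at one age, a new line needs a minute-by-minute plot, with littermates defining the normal range. Closure requires corroboration by rotarod and nerve conduction, and its absence does not exclude disease.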